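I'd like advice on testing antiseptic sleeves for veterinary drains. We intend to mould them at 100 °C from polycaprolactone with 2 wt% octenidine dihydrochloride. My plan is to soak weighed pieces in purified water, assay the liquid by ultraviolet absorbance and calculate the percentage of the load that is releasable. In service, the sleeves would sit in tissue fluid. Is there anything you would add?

Add two liquids. Octenidine in 9:1 polylactic acid:polyethylene oxide printed at 210–220 °C barely enters water, yet comes out almost completely within three days in 2 wt% Tween 20, a surfactant. Whether your cooler-moulded polycaprolactone does likewise is an open question, but if so, water would make releasable drug look trapped.

Shake matched pieces for 72 hours at 37 °C in 20 mL of water, that Tween solution or simulated tissue fluid. Report the tissue-fluid result separately. If water and Tween both release well, keep water. If only Tween does, take your releasable percentage from Tween.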